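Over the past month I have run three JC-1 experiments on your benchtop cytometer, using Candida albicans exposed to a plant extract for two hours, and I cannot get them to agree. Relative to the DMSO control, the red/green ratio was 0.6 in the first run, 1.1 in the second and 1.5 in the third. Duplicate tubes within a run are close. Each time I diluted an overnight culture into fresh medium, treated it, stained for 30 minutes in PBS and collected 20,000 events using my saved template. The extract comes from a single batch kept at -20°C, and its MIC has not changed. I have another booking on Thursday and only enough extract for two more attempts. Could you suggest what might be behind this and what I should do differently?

My best bet is that the cells were in a different physiological state each time. Close duplicates and a stable MIC point to variation between days, and Candida changes its respiration and dye uptake considerably as it leaves stationary phase. For now, the three runs do not establish an effect in either direction.

These are the causes I would address, likeliest first:

- Culture state may have varied. Use a fresh colony and a fixed overnight time, dilute to an OD600 of 0.1, and grow to about 0.5 before treating. Use YPD at 30°C if your assay allows, and check for germ tubes, which distort the signal.
- Dye loading may have varied. Wash out the extract, count after treatment, and stain 1 million cells per mL with freshly diluted JC-1 at one concentration and temperature. Add 2% glucose to the PBS so cells are not starving, and read each tube after the same delay.
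- The saved template may no longer fit. Run QC beads, check compensation, and gate on single cells.
- The extract may fluoresce or redissolve unevenly. Warm and vortex it fully, and include treated cells without dye.

Before Thursday, reopen the three files and compare scatter and the separate red and green medians. Shifting DMSO controls suggest culture, staining or instrument variation, while steady controls implicate the treatment.

I would spend no extract on Thursday unless the controls work first. Stain three independent cultures with DMSO alone or with 50 µM CCCP, added ten minutes before the dye. If the ratios agree within roughly 20% and CCCP clearly lowers them, go ahead, with a separate propidium iodide tube to check for killing. Treating 200 µL volumes at the same cell density may stretch your extract across all three cultures.

If the controls still disagree, save the extract for oxygen consumption measurements, which avoid the dye uptake and efflux problems that JC-1 has in Candida.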